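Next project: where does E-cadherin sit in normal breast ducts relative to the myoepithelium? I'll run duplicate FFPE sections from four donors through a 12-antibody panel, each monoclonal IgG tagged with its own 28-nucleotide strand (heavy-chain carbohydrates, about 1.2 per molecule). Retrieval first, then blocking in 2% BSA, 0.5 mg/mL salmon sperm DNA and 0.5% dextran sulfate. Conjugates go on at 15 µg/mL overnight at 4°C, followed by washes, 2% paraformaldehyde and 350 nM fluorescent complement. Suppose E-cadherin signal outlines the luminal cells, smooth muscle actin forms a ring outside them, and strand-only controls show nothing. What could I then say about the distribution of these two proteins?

The main thing to weigh is whether the DNA tags could change where the antibodies bind. Your strand-only controls exclude direct sticking of the fluorescent complement, but they don't test the conjugates. However, the heavy-chain carbohydrates lie in the Fc region, away from the binding sites, and about 1.2 short strands per IgG is light labelling. Salmon sperm DNA and dextran sulfate also compete for sites that attract DNA. Any modest loss of affinity would dim the signal without moving it, while charge-driven sticking would typically give nuclear or diffuse staining. To mislead you, two similarly tagged antibodies would have to stick to different compartments, each matching its target's known biology. That is very unlikely.

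The other limit is resolution at the boundary between the layers. Myoepithelial cells are thin, closely apposed to the luminal cells, and can carry some E-cadherin themselves. That matters for assigning signal at the shared interface or claiming complete absence, but the layers are distinct enough for their order to be clear.

You could therefore say that, in the normal ducts sampled from these four donors, E-cadherin is concentrated at the cell borders of the luminal epithelium, internal to a surrounding layer of smooth muscle actin-positive myoepithelium. That is the expected bilayered architecture, and the staining is a sound basis for describing it. Just stop short of saying that myoepithelial cells contain no E-cadherin.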